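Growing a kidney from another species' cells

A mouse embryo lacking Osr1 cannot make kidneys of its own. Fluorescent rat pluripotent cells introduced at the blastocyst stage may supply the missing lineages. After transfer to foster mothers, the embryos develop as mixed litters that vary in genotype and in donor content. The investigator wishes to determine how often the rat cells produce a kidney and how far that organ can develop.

The day of collection largely determines the answer. Older fetuses offer clearer anatomy, but rat cells populate the mouse kidney inefficiently, and rescue demands a tail contribution of at least roughly 30–40%. Embryos so rich in rat cells do not appear to survive past E14.5, probably owing to heart defects. Waiting thus selects for those that could never have been rescued.

Litters should be recovered at E13.5, which leaves a small margin. Each embryo is scored for viability, host genotype and kidney number, and its tail is dissociated for flow cytometry. Kidney number is then plotted against tail chimerism by genotype. Among nulls, the lowest value with kidneys and the highest without them bracket the threshold. This local estimate matters because both the usual threshold and the survival limit are approximate.

The rescue rate is the number of nulls with kidneys divided by the number of live null chimeras, calculated separately on either side of the threshold. If none approaches 30–40%, a negative result is inconclusive. Subsequent development is followed outside the embryo, by culturing kidneys on filters for five to seven days and staining for WT1, PAX2 and LTL.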